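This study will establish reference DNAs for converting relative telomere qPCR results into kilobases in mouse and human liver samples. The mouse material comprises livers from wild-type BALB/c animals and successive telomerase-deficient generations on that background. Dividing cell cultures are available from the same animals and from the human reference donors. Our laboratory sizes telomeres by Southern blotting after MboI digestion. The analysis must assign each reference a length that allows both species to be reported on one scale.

References will be assigned repeat lengths, with subtelomeric DNA subtracted. Mouse subtelomeres have few restriction sites, so raw fragment sizes would pass a large, species-dependent error into every converted qPCR result. The excess is roughly 10 kb for C57BL/6 DNA cut with HinfI, compared with a few kilobases in humans. That value is not established for our strain and enzyme, so we will estimate our own.

1. We will select mouse livers covering the widest available length range and quantify their DNA by fluorometry after digestion. Equal loading is essential, because lane signal will stand for repeat content.

2. All digests will share one pulsed-field gel. Short samples will also run on constant-field 0.7% agarose to recover fragments below about 5 kb.

3. Denatured DNA will be hybridized with a telomeric probe. Background-subtracted intensities ODᵢ at sizes Lᵢ will give total signal, I = ΣODᵢ, and mean size, M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

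4. We will fit M = S + kI per gel and take the zero-signal intercept S as the average subtelomeric length. Nonlinearity or conflicting intercepts will prompt checks for loading errors and interstitial repeats.

5. Each mouse reference will be assigned M − S, recorded with its uncertainty and raw mean. Human references will receive their own correction. No average offset will be applied to individual chromosome ends.

6. For validation, we will blot the cultures too and perform quantitative FISH on mixed mouse and human metaphases on one slide, distinguished by centromere position. Intensity ratios should agree with corrected length ratios.

7. References with M near S will undergo nanopore sequencing, using an overhang-complementary adapter ligated to undigested DNA. Tracts will be measured from adapter to subtelomere. To limit the bias toward short complete telomeres, we will include reads in descending length until read length falls below the running median tract length, then report that median and the fraction below 3 kb.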